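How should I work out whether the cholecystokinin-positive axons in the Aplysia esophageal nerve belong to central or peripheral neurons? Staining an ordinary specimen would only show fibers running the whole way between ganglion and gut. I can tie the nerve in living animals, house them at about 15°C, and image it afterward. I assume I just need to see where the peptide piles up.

The pattern you will image arises when a tight tie divides each axon into a part still joined to its cell body and a part cut off from it. For these fibers, the cut-off part loses staining, while the joined part shows no detectable change. Searching for a pileup would therefore miss the answer.

Under magnesium chloride anesthesia, tie one esophageal nerve with 6-0 silk, halfway from the buccal ganglion to the first branches, so that it is effectively severed. Keep its partner intact as your reference.

Then give the animal three full days. Working experience is that one day reveals nothing and two give mixed results. Fix both nerves with the ganglion attached, stain them together, and image without altering the settings. Compare mean pixel intensity on each side of the tie with the intact nerve.

Expect a dimmer ganglion side, which indicates peripheral cell bodies for most, though not necessarily all, of the stained axons. Finish by backfilling toward the gut with biocytin in several preparations and immunostaining to locate those cells.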